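What comes along with a sample can weaken its signal. Today I read about a competitive vaccine assay, in which the preservative thimerosal follows the sample onto the detection plate and lowers the reading, possibly by damaging antigen or antibody. Since low readings mean more antigen there, potency can be overstated.

Likewise, DNA repair enzymes in crude nuclear extract can look less active as more extract is added, probably because other proteins cover the test DNA. In both cases, clean standards behave well and give no warning.

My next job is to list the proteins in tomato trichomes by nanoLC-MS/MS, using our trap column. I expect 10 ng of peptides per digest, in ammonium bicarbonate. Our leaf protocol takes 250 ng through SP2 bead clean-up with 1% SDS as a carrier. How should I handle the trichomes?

SDS would be my thimerosal or masking protein, and the leaf digests my falsely reassuring standard. My error would run downward. Even 5% is manageable at 250 ng, but at 10 ng, 1% removes about three quarters of identifications, probably through carryover. I could mistake that for a simple proteome.

A matched reference, useful for vaccines, wouldn't restore missing identifications. I need a different carrier, and here I rely on a fact that no analogy predicts: 0.01–0.1% mixed-length polyethylene glycol (PEG) can more than cancel SP2's losses.

I'll make a 2% stock of equal parts PEG 200, 400, 600, 3000, 4000 and 8000, and add 0.75 µL to 14.25 µL of SDS-free digest before the beads. That gives 0.1%. Its advantage over 0.01% is tentative, so I'll try both in triplicate and take the lower if they match.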